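Dear student,

Mist an agar plate with oil, and halos appear around colonies that make surfactant. Yet a narrow halo can belong to the colony with the strongest extract, probably because its poorly soluble molecules barely travel.

Similarly, when geneticists locate a protein by sequencing DNA captured with it, some sites look occupied merely because they supply more DNA beforehand, probably by fragmenting easily. Both scores reward something besides the property sought, which brings me to your plan.

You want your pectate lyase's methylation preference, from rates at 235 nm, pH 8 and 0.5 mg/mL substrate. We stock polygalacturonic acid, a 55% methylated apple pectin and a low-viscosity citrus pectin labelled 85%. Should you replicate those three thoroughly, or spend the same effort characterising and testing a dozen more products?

Your bottles differ in more than the property under test, and any other difference that raises the score gets credited to that property, however often you replicate. Low viscosity hints at short chains, your counterpart to mobile surfactant or fragile DNA. Lyases often run faster on shorter pectins, so you could report a false taste for high methylation.

Take the larger panel. The evidence is correlational, but length can predict activity better than methylation does. Measure both, using size-exclusion chromatography for length. Check that they aren't strongly correlated, then regress rate on size, methylation and methylation squared.

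Methylation also often shifts Km far more than Vmax, so a preference can vanish or reverse with concentration. Before claiming one, run three similarly long pectins, near 0, 55 and 80% methylation, from 0.01 to 2 mg/mL, and compare Km and Vmax/Km.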